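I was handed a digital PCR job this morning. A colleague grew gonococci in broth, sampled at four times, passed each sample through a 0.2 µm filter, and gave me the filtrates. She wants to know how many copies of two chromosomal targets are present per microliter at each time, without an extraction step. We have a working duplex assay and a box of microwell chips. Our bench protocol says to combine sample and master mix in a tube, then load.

Does it matter when the sample meets the mix? It would if I were counting intact gonococci, because PCR reagents can lyse them and scatter their DNA before partitioning. Then I would load cells in medium first, followed by mix and oil. But these are filtrates, so the cells are gone and the DNA I want is already free. I will premix, load, seal and cycle as usual. For each target, I will take −ln(fraction of negative wells), divide by well volume, and multiply by the total dilution.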